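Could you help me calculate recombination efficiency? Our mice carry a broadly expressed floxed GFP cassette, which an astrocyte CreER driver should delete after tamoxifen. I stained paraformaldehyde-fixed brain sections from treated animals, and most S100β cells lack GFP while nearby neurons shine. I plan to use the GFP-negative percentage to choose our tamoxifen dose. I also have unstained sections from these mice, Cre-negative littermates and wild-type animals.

An astrocyte can still express GFP and look empty after aldehyde fixation, even when the neuron beside it stains strongly. Your calculation would count that cell as recombined, which could make an inadequate dose look sufficient.

Start with the Cre-negative reporter mice, whose astrocytes retain the cassette. Take neighboring sections and leave half unheated. Unmask the others in 0.1 M Tris (pH 8.0) plus 50 mM glycine for 15 minutes at 80°C, then cool and rinse. Block and immunostain everything together for GFP and S100β, and keep imaging settings constant. Put wild-type sections through both treatments to set thresholds.

Calculate the share of S100β cells that are GFP-positive. The benefit of heating is not well quantified, so let this check decide. If the share rises with blank wild-type tissue and intact marker staining, heat sections from every dose group.

Only then estimate efficiency as 1 − (positive share in treated mice ÷ positive share in Cre-negative mice). If Cre-negative astrocytes remain mostly unlabeled, GFP loss cannot reliably guide your dose.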